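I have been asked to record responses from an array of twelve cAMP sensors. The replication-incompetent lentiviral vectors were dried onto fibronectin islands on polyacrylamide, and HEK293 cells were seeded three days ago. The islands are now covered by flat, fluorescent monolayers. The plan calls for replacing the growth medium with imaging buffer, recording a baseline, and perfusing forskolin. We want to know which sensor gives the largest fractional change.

My first thought is whether flowing liquid over this dish could mix up the constructs. That concern belongs to seeding. Rinsing a freshly printed surface, or washing cells that have only just attached, can increase contamination between islands, perhaps because it moves vector or cells carrying it.

These cells went on three days ago. They have spread and are expressing their sensors, and established arrays tolerate both medium exchange and perfusion. Keeping the growth medium would gain me nothing and would add background fluorescence.

I will follow the plan as written. I will gently exchange into warm imaging buffer, start the flow, collect a stable baseline and switch to forskolin. After subtracting background, I will divide each island's change in fluorescence by its baseline. As usual, I will check that cells within an island respond together and down-weight any pixels that disagree before averaging.

I should book the microscope for today, because by tomorrow these cells are likely to have formed mounds that come off easily.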